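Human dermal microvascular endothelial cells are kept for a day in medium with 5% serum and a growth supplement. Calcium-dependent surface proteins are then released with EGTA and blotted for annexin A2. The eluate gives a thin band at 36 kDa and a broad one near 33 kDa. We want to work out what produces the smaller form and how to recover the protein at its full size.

A hasty reading would assign the whole lower band to plasmin and count only the upper band as surface protein. That can blame the wrong enzyme, and it underestimates the pool.

Consider how the bands arise. Displayed protein sits in medium for hours, exposed to plasmin, whose formation it promotes, and potentially to a chymotrypsin-like activity that can do most of the clipping. Their likely N-terminal cuts are five residues apart. At roughly 110 Da per residue, the products differ by about half a kilodalton, so:

33 kDa signal = chymotrypsin-like product + plasmin product.

Blocking one enzyme leaves its substrate available to the other. Both terms approach zero only when both are blocked, which leads to this procedure.

1. Keep one set of wells unstripped. Strip another with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, because plasmin's share is clearer during recovery.
2. Incubate for 24 hours with 30 µM chymostatin plus 0.66 µM α2-antiplasmin from the start. Add chymostatin fresh, as it decays in water. Include untreated and single-inhibitor wells in each set.
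3. Elute with EGTA, resolve 30–36 kDa well and use a C-terminal antibody, which detects the clipped forms too. Stripped-cell lysate marks full length.
4. Read position and sharpness along with intensity. Removing one of two overlapping products can sharpen or shift the band, and chymostatin alone may expose a 31 kDa fragment. Success leaves only traces below 36 kDa.
5. Test the serum and supplement with a chromogenic chymotrypsin substrate. Even weak activity may matter.
6. Plasmin inhibition can increase release of membrane-bound annexin A2, so clear the medium at 2,000×g for 5 minutes, spin at 17,000×g for 30 minutes and blot the pellet.

The sites are inferred from qualitative blots of one line. The chymotrypsin-like enzyme is unidentified and only probably comes from serum, so repeat the comparison when cells or serum change.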